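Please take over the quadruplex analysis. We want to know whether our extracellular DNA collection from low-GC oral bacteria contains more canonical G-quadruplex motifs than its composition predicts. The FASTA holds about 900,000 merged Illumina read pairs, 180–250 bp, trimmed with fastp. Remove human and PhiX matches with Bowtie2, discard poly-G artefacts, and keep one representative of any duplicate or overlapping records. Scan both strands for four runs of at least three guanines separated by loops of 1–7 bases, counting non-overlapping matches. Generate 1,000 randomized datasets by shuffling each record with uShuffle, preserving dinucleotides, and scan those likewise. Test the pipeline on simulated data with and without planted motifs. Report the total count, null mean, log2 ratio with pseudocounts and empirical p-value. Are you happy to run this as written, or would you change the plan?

Canonical quadruplex motifs are rare in low-GC DNA, so my first question is whether there is enough sequence to give an informative count. Your records total roughly 190 million bases before filtering, or twice that across both strands. As a rough estimate assuming independent bases, that would yield around ten motifs at 30% GC and a few hundred at 40%. Removing overlaps will reduce those numbers, while variation in GC among records will tend to raise them. The null is therefore unlikely to sit at zero, and the pseudocount should have little influence unless filtering removes most of the data. Reporting the raw count and null mean will make that visible.

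Short records could also lose motifs at their ends. However, these motifs span roughly 15 to 35 bases, so the loss is modest, and the shuffled records have the same boundaries. Records of 180–250 bases also allow ample rearrangement with dinucleotides preserved. Shuffling each separately retains differences in composition among organisms, along with the tendency of guanines to sit together. It does not preserve codon structure, but that limits the explanation of any excess without invalidating your comparison against composition.

Artificial enrichment is the other serious possibility. Human DNA is comparatively rich in these motifs, poly-G artefacts match the pattern directly, and repeated coverage could count one locus many times. Your filters address all three. Poly-G filtering could remove an occasional real motif, but long uninterrupted guanine runs should be scarce in these bacteria. Applying the same counting rule to real and shuffled records keeps the comparison fair, and the planted-motif simulations should expose strand or pattern errors. A thousand shuffles limits the smallest p-value to about 0.001, which is sufficient for one overall test.

I am happy to run this as written. I am fairly confident that the risks from sparse counts, contamination and the shuffling scheme are small enough for it to show whether your collection has an appreciable excess of canonical motifs.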